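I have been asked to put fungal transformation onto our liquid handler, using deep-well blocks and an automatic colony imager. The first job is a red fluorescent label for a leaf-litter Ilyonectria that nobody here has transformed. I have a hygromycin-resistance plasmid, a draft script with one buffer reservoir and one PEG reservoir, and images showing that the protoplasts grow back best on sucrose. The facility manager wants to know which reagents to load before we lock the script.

Regeneration counts and transformant counts can rank sugars in opposite orders. For Ilyonectria, mannitol in the buffer and PEG can yield tens of times more transformants than sucrose, however good the sucrose plates look. If I load the reservoirs according to those images, I may automate a failure.

The first block therefore needs nine conditions in triplicate: mannitol, sorbitol and sucrose, each with 20%, 40% and 60% PEG4000. I expect mannitol with 40% to win, but I need the whole grid because a wrong PEG level can hide the right sugar.

1. I will make each buffer with 200 g/L sugar, 50 mM CaCl₂ and 50 mM Tris-HCl at pH 8.0, and dissolve its PEG in the same buffer. Mannitol will be almost saturated. That calls for warming it and inspecting the tips for crystals, but it does not justify dropping it.
2. I will digest 72-hour mycelium in 0.7 M NaCl containing 20 mg/mL driselase and 10 mg/mL lysing enzyme for 2–3 hours at 30 °C, then divide that single batch among the buffers.
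3. Each well gets 200 µL of protoplasts at 2 × 10⁷/mL and 10 µg plasmid. After 30 minutes on ice, the robot slowly adds 1 mL of matching PEG, and the block sits another 30 minutes.
4. Everything recovers overnight at 20 °C in TB3, which contains 3 g yeast extract, 3 g casein hydrolysate and 220 g mannitol per litre.
5. I will embed in TB3 agar with 10 µg/mL hygromycin, image the colonies, and pick them onto 25 µg/mL.
6. After six subcultures, I will check PCR and fluorescence against the wild type.

Whichever pairing gives the most transformants goes into the script. The case for mannitol comes from one laboratory, so this block also checks whether it holds for our isolate and equipment.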